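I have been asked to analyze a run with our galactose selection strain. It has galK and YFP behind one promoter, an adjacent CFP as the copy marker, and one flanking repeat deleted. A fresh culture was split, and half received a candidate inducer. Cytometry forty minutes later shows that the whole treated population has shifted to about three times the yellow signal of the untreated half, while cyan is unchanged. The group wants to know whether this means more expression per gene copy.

Could there be extra copies that CFP misses? After generations of selection on galactose there could, because duplications need no repeat and can leave a useless neighbor behind. I would then measure galK dosage directly.

But this entire population shifted in forty minutes. A rare duplication cannot take over a culture in that time, and both halves came from the same flask. The ordinary reading holds, and qPCR is unnecessary. I will subtract autofluorescence, divide the treated median by the untreated median, and report roughly threefold induction.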